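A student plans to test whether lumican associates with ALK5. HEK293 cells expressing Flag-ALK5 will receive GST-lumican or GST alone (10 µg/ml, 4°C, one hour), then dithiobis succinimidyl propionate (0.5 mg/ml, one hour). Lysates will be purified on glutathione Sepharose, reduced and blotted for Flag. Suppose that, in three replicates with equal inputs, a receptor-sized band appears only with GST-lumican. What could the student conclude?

I start with what has to happen for that band to appear. Flag-ALK5 must be retained on glutathione beads through GST-lumican, and reduction then cleaves the cross-linker's disulfide, releasing the receptor at its own size. The GST lane argues against binding to the tag or the beads, and equal inputs exclude a difference in expression.

My first worry is that the cross-linker could manufacture the association. At 0.5 mg/ml it is about 1.2 mM, an ordinary working concentration, and it bridges amines only about 12 Å apart. The added lumican is roughly 150 nM, so random collisions from solution should give very little product. For indiscriminate coupling to explain the band, it would have to capture GST-lumican readily while leaving no signal with GST, which has plenty of lysines and is present at a higher molar concentration. That seems unlikely.

I also wonder whether lumican could bind something else on the surface and be linked to ALK5 as a neighbour, particularly with the receptor overexpressed. The short spacer demands close contact, and the cold incubation largely prevents the two being concentrated together by endocytosis. A bridging partner remains possible, though, because cross-linked complexes are recovered whole. That limits a claim of direct binding, while leaving the association the student set out to test.

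I would therefore accept the result as good evidence that lumican associates with ALK5 on these cells, most likely at the surface, and that the association depends on the lumican part of the fusion. Showing direct contact would take a binding assay with purified receptor ectodomain, and the experiment makes no claim about affinity, signalling or endogenous receptor levels.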